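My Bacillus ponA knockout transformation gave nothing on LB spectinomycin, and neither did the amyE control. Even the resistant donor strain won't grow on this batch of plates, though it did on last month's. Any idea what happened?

The new plates are almost certainly the problem. Your donor already carries the resistance cassette and grew on the previous batch, so its failure cannot be explained by competence or by losing ponA.

- Too much spectinomycin is the likeliest cause. The usual concentration for B. subtilis is 100 µg/mL, or 1 mL of a 100 mg/mL stock per litre. Check the calculation and whether the stock changed.
- The wrong antibiotic may have gone in. Streptomycin is easily confused with spectinomycin, and the usual Bacillus cassettes do not protect against it.
- The base medium may have been made incorrectly, which is worth suspecting if other plates from that batch also fail.

Make a fresh, filter-sterilised stock from powder and add it to new LB agar cooled to about 55°C. Streak the donor from the freezer, alongside the sensitive parent, on the fresh plates, the suspect plates and plain LB. Include one of last month's plates if any remain. Good selective plates will grow only the donor. If the donor fails even on plain LB, the inoculum was dead. If it grows only on plain LB, check its identity and marker, or go back to an earlier stock.

Once the plates pass, repeat the transformation with the amyE control and a no-DNA control, allowing about an hour for expression before plating. There is no reason yet to remake the DNA or change your competence protocol.

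For the repeat, add 10 to 25 mM magnesium sulfate to the plates, including those you test with the donor and parent, because ponA mutants grow poorly when magnesium is low. Give them up to two days, pick small colonies as well as large ones, and confirm the knockout by PCR.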